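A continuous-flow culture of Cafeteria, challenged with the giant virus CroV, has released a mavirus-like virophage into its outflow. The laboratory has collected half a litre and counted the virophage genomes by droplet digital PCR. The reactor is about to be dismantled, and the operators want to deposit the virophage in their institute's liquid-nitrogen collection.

Deposit cloned cells that carry the virophage in their genome. Free particles reportedly lose infectivity on freezing, and digital PCR would still count their DNA. The report lacks supporting measurements, so test a thawed aliquot for growth if you want confirmation.

Refrigerate the outflow and remove CroV with two 0.22 µm filtrations. Within two weeks, add several doses to Cafeteria lacking inducible virophages. Allow a week for integration without CroV, transferring 1 ml into 20 ml every second day.

Assay washed cells for virophage polymerase B and a host reference. For each target, mean copies per droplet equal −ln(fraction of negative droplets). Divide the virophage value by the reference value and multiply by reference copies per genome. Clone cultures with 0.1–0.3 copies per genome at 0.3 cells per well, then cryopreserve positives and the unmodified host.

Before depositing, prove that a thawed clone works. Induce it with CroV at a multiplicity of infection (MOI) of 0.01–0.1, filter the lysate twice, and amplify once in unmodified host, with virophage at MOI 0.01 or lower and CroV at 0.1.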